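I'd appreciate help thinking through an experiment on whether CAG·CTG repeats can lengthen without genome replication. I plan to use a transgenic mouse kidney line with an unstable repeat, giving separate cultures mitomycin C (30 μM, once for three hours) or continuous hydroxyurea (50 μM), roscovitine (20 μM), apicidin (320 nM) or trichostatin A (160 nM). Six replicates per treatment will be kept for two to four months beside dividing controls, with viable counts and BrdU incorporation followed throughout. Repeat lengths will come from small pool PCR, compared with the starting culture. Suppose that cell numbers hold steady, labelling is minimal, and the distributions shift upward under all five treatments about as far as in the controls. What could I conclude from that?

Small pool PCR was developed on material such as sperm and blood DNA, and it relies on individual molecules being intact, amplifiable and representative of the cells. Drug-treated DNA deserves a check on this point, because a mitomycin C crosslink can block amplification. However, lesions would have to affect a large share of these short templates to distort the distribution, and that density is implausible in cells surviving for months. Any bias would also favour shorter alleles, opposing the observed shift.

A more substantial concern is that the drugs create the expansions by provoking repair. Mitomycin C damages DNA directly, and hydroxyurea can do so through stalled forks, so either alone would be ambiguous. To explain the whole result, though, a three-hour crosslinking pulse, nucleotide depletion, kinase inhibition and two deacetylase inhibitors would all have to induce about the same gain, which would also have to match that in untreated cells. Roscovitine and the deacetylase inhibitors do not attack DNA directly. Modest drug effects are possible, but a continuing endogenous process explains the agreement much more simply.

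Steady counts could also conceal division balanced by death, particularly with hydroxyurea at only 50 μM. Enough turnover to match the dividing controls would produce substantial BrdU labelling, however, and labelling is minimal throughout. Without such turnover or a fall in cell numbers, there is also little room for selection of pre-existing long alleles.

The supported conclusion is that CAG·CTG repeats in this line can lengthen without genome replication, at a rate per unit time broadly similar to that in dividing cells. Local repair synthesis, plausibly directed by mismatch repair at slipped structures, is the likeliest mechanism, although this experiment does not identify it. Replication appears unnecessary for most of the expansion here, but could still contribute in other cells or conditions.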